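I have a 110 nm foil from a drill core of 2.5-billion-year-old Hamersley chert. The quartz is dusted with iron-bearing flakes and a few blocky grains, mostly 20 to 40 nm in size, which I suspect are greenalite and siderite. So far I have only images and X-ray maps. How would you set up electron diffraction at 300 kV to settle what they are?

Amorphize the surrounding quartz with the beam first. It disorders faster than either candidate, taking with it the double-diffraction spots that would survive any subtraction of quartz reflections. Dose limits are unmeasured, so rehearse on an unimportant grain.

Save an initial pattern, then irradiate the full selected area, avoiding a fully focused probe. Stop when a halo near 4 Å replaces the quartz spots, and index the sharp reflections that kept their positions. Edge-on greenalite must show both 7.2 Å layers and a roughly 23 Å superlattice. For siderite, expect 3.59, 2.79, 2.35 and 1.73 Å.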